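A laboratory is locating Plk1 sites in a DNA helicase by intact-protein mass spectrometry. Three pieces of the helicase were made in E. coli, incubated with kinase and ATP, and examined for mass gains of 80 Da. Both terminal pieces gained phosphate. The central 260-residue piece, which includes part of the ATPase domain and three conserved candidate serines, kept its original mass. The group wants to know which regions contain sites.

Consider what produces a shifted peak. Early in the reaction, the modified fraction is roughly a × k × t, where a is the fraction of molecules presenting the site, k is the phosphorylation rate of an exposed site, and t is time. An unchanged mass can therefore mean that either k or a is tiny. Bacterial misfolding can push a toward zero without altering the mass, while flexible termini stay exposed.

To separate these explanations, keep the site and change its surroundings. Express nested pieces of about 120 residues around the serines, cutting into the ATPase domain at loops and retaining flanking residues. Record solubility, and assay them beside the parent, with kinase-dead and tag-only controls. Advance the region if any piece shifts reproducibly with active kinase. Drop it provisionally only if short, soluble pieces also fail. How often sites are masked is unknown, so this comparison is your check.

Neither a nor k measures biological importance, so strongly modified termini cannot demote the conserved serines. Because trimming can also expose normally buried residues, confirm each site by alanine substitution and look for it in native helicase.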